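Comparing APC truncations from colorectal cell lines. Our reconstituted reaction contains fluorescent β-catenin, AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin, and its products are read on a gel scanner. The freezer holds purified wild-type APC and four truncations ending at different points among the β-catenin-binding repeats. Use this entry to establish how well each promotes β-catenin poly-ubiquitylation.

1. Mix 1 µM dephosphorylated β-catenin, 150 nM AXIN1-kinase complex, 200 nM APC and 100 nM SCF with E1, UBCH5 and ubiquitin. Include a no-APC baseline.
2. Add about 5 µM CHIR-99021 to every comparison tube, then 5 mM ATP, and stop at 30 minutes. With fully active GSK3, AXIN1 alone drives so much ubiquitylation that variants look alike. Partial inhibition lowers the baseline most, so expect roughly sixfold stimulation by wild type.
3. That dose has limited support, so before committing the truncations, test 0 to 20 µM with matched DMSO at 15, 30 and 60 minutes. Choose the largest wild-type/no-APC ratio that leaves a measurable baseline and unused substrate. If the uninhibited gap is already wide, skip inhibition.
4. Use kinase-dead GSK3β as the negative control, because low-micromolar inhibitor leaves the reaction running.
5. Measure f, the fraction of β-catenin fluorescence above the di-ubiquitylated band. Include short poly-ubiquitin chains, since APC shortens chains.
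6. Report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] from three independent experiments. Group similar scores into tiers, since small differences may be noise.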